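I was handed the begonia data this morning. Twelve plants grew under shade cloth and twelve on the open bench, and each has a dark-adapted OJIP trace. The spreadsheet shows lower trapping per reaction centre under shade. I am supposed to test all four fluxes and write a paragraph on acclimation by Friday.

Those fluxes assume isolated photosystems. If shaded leaves share more excitation, their flatter rise could create that deficit or even conceal an excess.

I need each trace's readings at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm):

VJ = (FJ−F50)/(Fm−F50)
W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
C = (WE−W)/[VJ×W×(1−WE)]

I'll multiply its fluxes, calculated from F50, by its own 1 + C, then test corrected and uncorrected values. If the shade effect disappears or flips, my paragraph must say it depends on the connectivity model.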